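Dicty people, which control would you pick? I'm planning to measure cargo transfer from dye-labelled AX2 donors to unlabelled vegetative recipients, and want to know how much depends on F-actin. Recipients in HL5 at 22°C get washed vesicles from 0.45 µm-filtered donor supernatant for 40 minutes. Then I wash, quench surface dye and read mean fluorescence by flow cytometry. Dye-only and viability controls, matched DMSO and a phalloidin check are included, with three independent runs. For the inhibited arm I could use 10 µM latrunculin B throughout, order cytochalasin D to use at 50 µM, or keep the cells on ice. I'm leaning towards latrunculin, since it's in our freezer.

Vegetative AX2 cells in HL5 drink constantly by macropinocytosis, so there should be plenty of actin-dependent uptake available to inhibit. What matters is which treatment removes F-actin in this organism while disturbing the least else.

Ice would certainly lower the signal, but it also slows membrane fusion, other endocytic routes and metabolism, so the difference couldn't be assigned to actin. Cytochalasin D is familiar from mammalian work, but Dictyostelium responds relatively poorly to cytochalasins. Even at 50 µM, remaining uptake could reflect incomplete inhibition, and you would have waited for a delivery to get that ambiguity. Latrunculin B sequesters actin monomers and acts within minutes in these cells, and 10 µM is a reasonable working concentration.

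Its effect reverses readily on washout, but you are keeping it present throughout. Loss of potency in serum over long incubations hardly applies to forty minutes in HL5. A tired freezer stock is possible, though your phalloidin check would reveal that the cortex had survived. Treated cells will round up and adhere less well, but flow cytometry measures fluorescence per cell, so recovering somewhat fewer would not itself lower the mean. Toxicity and solvent effects have their own controls.

The other way to be misled is by fluorescence that isn't internalised cargo. Vesicles stuck to the outside could look like actin-independent transfer, which is what your wash and quench address. Filtration removes donor cells, and washing the vesicles, together with the dye-only control, addresses carried-over label. The readout will tell you about uptake of labelled material, without establishing release into the cytosol, but that holds whichever inhibitor you choose and doesn't undermine the comparison.

I don't see a gap here that another arm would usefully fill. After background subtraction, the drop relative to matched DMSO will estimate the share of uptake that depends on F-actin, and three independent runs will show how consistent it is. Use the latrunculin B you already have, at 10 µM throughout, and run the experiment as you've written it.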